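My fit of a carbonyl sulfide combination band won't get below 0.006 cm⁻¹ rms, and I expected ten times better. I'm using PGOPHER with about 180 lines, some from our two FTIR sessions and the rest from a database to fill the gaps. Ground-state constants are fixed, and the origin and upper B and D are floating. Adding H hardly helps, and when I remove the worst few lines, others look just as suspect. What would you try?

My best bet is a calibration offset between your three sources. Plot the residuals against upper-state J, coloured by source and with different symbols for P and R. Separate flat bands would confirm it, and explain why neither H nor pruning helps.

Then fit each source alone, fixing D if coverage is short. If each reaches about 0.0006 cm⁻¹ with a different origin, recalibrate each session against reference lines in that spectrum, such as residual water or CO₂, using a multiplicative factor. Recombine with realistic uncertainties for each source.

If one source still fits badly, check its assignments. Database lines should all belong to the same isotopologue and band, as hot-band lines slip in easily. For your own peaks, look for saturation, blends and asymmetry from poor phase correction.

If P and R residuals separate, compare R(J−1) minus P(J+1) with the ground-state prediction, which tests things independently of the upper state. Disagreement means wrong J numbering or ground constants. For the main isotopologue, B should be about 0.202857 cm⁻¹ and D about 4.34 × 10⁻⁸ cm⁻¹, but enter the full published precision and check the units.

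Only if those differences pass, and both branches deviate together at the same upper J, would I suspect a perturbation. In that case, fit the unaffected range first, then add the interacting state.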